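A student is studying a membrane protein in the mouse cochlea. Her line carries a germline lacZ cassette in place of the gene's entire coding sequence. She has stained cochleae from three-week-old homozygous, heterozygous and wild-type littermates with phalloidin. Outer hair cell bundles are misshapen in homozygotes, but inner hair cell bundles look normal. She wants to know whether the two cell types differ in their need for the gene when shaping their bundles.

**1. When can a normal cell type in a lacZ mutant give a false impression of selectivity, and could that happen here?**

It can happen when the cassette is a gene trap that leaves the coding exons intact. Some transcripts may splice around the insertion and supply enough protein for one cell type, even while another fails badly. Such a line must be compared with a verified deletion. In this student's line, however, the entire coding sequence is gone from every cell. No splicing pattern can restore the protein, so she already has a null and has no need to breed another.

**2. How should she analyze her material?**

She should carry out the ordinary littermate comparison. First, she confirms each animal's genotype and codes the slides so that scoring is blind. Second, she images matched positions along the cochlea, because bundle shape varies from base to apex. Third, she scores both cell types using criteria fixed in advance. Fourth, she divides abnormal bundles by total bundles for each cell type in each mouse, treating the mouse as the replicate. Fifth, she estimates each cell type's difference from wild type with a confidence interval, keeping heterozygotes separate because losing one copy can matter. Finally, she tests whether the genotype effect differs between cell types, for example by comparing each mouse's outer-minus-inner difference across genotypes.

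**3. What may she conclude if the measurements support her first impression?**

If outer bundles are clearly more affected and the interval for inner bundles excludes a meaningful defect, she can report a selective requirement. The gene is needed for normal outer bundle shape and is dispensable for inner bundle shape at three weeks. That conclusion covers the age and feature she measured, and it leaves open which cells supply the protein.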